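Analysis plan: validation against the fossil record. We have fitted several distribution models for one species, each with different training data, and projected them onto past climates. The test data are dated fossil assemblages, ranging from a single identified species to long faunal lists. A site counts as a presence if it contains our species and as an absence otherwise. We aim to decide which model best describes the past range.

We will use minimum-richness cutoffs to test whether the model ranking holds, without expecting better discrimination. Richer sites, including those lacking the species, can lie disproportionately in predicted-suitable areas. Dropping poor sites then removes easy true negatives, so specificity, the true skill statistic (TSS) and AUC can fall while sensitivity and precision rise. Evidence for this pattern is limited, so we will check it directly.

1. We will fix thresholds on modern data, confirm that training data are independent of the test fossils, and assign records to every time slice their dates overlap.
2. We will compare the shares of poor and rich sites predicted suitable, separately for presences and absences. A higher share at rich absences means specificity will fall.
3. We will score all sites, then raise the minimum stepwise towards ten species, stopping if either class becomes scarce and reporting counts and prevalence throughout.
4. We will rank models within each cutoff, favouring sensitivity, F2 and Sørensen because absences remain uncertain. Modern fit, fossil TSS and AUC, and a presence-everywhere baseline will guard against overprediction.

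Any ranking that reverses will be reported as unresolved.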